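A structural biologist would expect tough collagen to withstand resin embedding better than delicate muscle filaments. Yet in Technovit 9100, collagen's X-ray peaks can vanish, for unknown reasons, while the filament peaks persist at reduced spacings. Which signals survive a preparation has to be learned from untreated material.

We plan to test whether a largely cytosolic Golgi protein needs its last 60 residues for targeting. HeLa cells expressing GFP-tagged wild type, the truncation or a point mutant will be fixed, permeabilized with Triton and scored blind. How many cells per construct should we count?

Every cell counted will have undergone the same treatment, and replication cannot average away a selective loss. Like the two scattering signals, cytosolic and bound fluorescence may fare differently, here probably because soluble protein is extracted. A badly targeted truncation could then score as normal, even beside a dispersed point mutant. Real targeting can also be erased.

Laboratories report mixed results, so compare each construct live and processed, and spend the replicates on living cells. Image 20–30 per construct across independent transfections, at near-endogenous expression. Define the Golgi with a separate marker, subtract background, and calculate its share of whole-cell GFP. Compare that share with wild type before declaring the tail required or dispensable.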